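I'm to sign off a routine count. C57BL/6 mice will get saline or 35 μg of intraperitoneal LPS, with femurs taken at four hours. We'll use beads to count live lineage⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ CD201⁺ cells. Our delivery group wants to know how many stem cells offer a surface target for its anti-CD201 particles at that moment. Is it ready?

Sca-1 induction is the obvious objection, but the conventional gate appears stable at this dose, strain and hour.

I also notice that we require a marker after an insult. Cells that stop displaying one can be mistaken for cells that have gone, and LPS does lower CD201 markedly by four hours. As a census of all stem cells, this would show false depletion.

But that error requires the unmarked cells to belong in the answer. The group is asking how many display the target. A stem cell without surface CD201 offers none, so leaving it out is correct, and a lower count would be a real reduction in targets.

I'll approve it as written, with identical gates in both groups, and report CD201⁺ stem cells per femur.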